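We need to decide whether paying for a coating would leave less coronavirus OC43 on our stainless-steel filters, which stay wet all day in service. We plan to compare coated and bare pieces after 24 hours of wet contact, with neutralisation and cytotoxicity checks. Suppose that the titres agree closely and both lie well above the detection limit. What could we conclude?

Carry-over of coating into the titration is what most people would query, and your checks address it. More interesting is that your comparator may be active. When a reference works in the same direction as a treatment, their difference understates what the treatment can do alone. Bare steel filter can cut recoverable OC43 by about 4.5 log relative to plastic in these conditions, so an antiviral coating can score nothing.

That would mislead someone asking whether the coating material is active. You are asking whether it improves on the filter you already use, and any help from the steel properly belongs in that comparison. With both titres measurable, the assay also has room to show an improvement.

Go ahead, and report bare minus coated log titre with its confidence interval. A narrow interval around zero would mean that the coating buys you no useful extra reduction of OC43 over a wet day.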